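A fluorescent probe for the lipid PI3P is meant to show where a cell's endosomes are. But by holding on to that lipid, it disperses the central recycling compartment, even in dimly labelled cells. Cargo still leaves at its usual rate, so the obvious health check passes.

Yeast biologists have a related problem. They follow prion aggregates with a tagged protein fragment, which can abolish the size difference caused by a mutation, possibly by attracting the machinery that splits aggregates. One probe damages and the other seems to repair, but both participate in what they report, even in modest amounts.

Now try a prediction.

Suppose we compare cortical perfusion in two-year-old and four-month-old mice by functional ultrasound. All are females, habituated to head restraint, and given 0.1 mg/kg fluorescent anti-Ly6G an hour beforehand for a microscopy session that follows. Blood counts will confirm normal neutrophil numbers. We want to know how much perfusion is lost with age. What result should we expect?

Ultrasound needs no label, yet every subject carries one on a working part of the system. Whenever that is so, the baseline may have shifted while routine checks stay normal. Our blood count resembles cargo release: it tells us neutrophils are present, but nothing about their stickiness. Old age resembles the yeast mutation. If it brings neutrophil stalls that the antibody relieves, expect too small a decline.

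The analogies can't supply that direction. It comes from amyloid mice, where this non-depleting dose can increase cerebral flow, probably by weakening adhesion, with no increase in wild-types. The evidence across laboratories is mixed, and extending it to ageing is a suspicion. So scan before injecting, and take the age difference from those scans. Then give antibody or isotype control at both ages and follow the same regions for the hour. Masking should appear as a larger antibody response in old mice.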